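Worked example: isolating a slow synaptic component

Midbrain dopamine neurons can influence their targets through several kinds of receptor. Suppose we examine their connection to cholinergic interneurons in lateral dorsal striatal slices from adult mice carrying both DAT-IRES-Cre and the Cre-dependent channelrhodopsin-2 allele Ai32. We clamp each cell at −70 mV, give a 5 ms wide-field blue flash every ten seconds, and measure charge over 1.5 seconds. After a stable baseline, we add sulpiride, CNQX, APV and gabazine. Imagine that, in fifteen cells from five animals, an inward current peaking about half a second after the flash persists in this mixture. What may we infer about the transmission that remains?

In these mice, Cre is made in cells expressing the dopamine transporter, where it permanently removes a stop cassette and switches on channelrhodopsin. The protein spreads along axons, so a flash can release transmitter from striatal terminals even though slicing has separated them from their cell bodies. The antagonists then remove known parts of the response: sulpiride blocks D2-like receptors, CNQX blocks AMPA and kainate receptors, APV blocks NMDA receptors, and gabazine blocks GABA-A receptors.

Because any cell that has ever expressed Cre stays labelled, could the flash be driving some other input? Those cells would need to supply enough terminals in lateral dorsal striatum to produce a current in cell after cell across five animals. The cross does label some small populations outside the midbrain, but the labelled fibres in this region are overwhelmingly the dense nigrostriatal projection. We can reasonably attribute the response to dopamine neuron axons.

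We may therefore infer that stimulating these axons evokes a slow excitatory current in cholinergic interneurons that does not require D2-like, ionotropic glutamate or GABA-A receptors. Its persistence also argues against a relay through fast glutamatergic or GABAergic synapses. The timing tells us more. Synaptic currents through ligand-gated channels usually peak within milliseconds to tens of milliseconds, so a peak at half a second suggests a G-protein-coupled receptor acting through an intracellular cascade.

The leading candidates are dopamine acting at D1/D5 receptors and co-released glutamate acting at group I metabotropic receptors, both of which our mixture leaves available. To identify the pathway, we would add an antagonist of each in turn and measure how much of the remaining charge it removes.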